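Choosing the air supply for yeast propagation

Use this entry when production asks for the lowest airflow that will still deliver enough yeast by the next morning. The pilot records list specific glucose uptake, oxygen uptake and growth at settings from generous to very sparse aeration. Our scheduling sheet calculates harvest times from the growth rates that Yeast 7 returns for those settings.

1. Fix both measured uptakes, because glucose alone misses fermentation.
2. Set r_1117 to bounds of (0, 0) throughout, then maximize growth. This unsupported mitochondrial aspartate transport permits a loop that exaggerates growth at high glucose-to-oxygen ratios, making inadequate airflow look sufficient.
3. Check against pilot growth, since other loops may remain. If only sparse aeration overshoots, trace loops after minimizing total absolute flux at optimal growth. Retuning ATP maintenance first would merely mask them.
4. Calculate harvest times last, because they inherit every growth error.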